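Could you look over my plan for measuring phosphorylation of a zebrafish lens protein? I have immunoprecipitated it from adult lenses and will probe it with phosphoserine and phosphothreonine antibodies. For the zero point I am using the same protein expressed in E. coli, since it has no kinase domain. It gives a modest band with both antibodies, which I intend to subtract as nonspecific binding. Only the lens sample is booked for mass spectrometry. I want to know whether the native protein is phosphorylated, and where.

Your zero standard came out of E. coli and reacts with both antibodies. Bacterial kinases can phosphorylate a eukaryotic protein on serine, threonine and tyrosine, so that band may be real phosphate. Subtracting it could erase a true signal from the lens. Nobody can give you reliable odds on this, so test the standard.

Reserve one batch, and submit an untreated aliquot for mass spectrometry beside the lens sample, allowing phosphorylation on all three residues. Blot another aliquot with and without lambda phosphatase, examining each band separately. Phosphopeptides or a loss of signal indicate real phosphate. A band that persists settles nothing, because bacterial phosphorylation can resist the enzyme.

If the standard is modified, stop calling it zero. Report unsaturated phospho-signal divided by protein amount for each sample, and use a dephosphorylated standard only after verifying it by blot and mass spectrometry. Regions without peptide coverage remain unknown.

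Finally, base your native site list on phosphopeptides from the lens material. A site occupied in bacteria need not be used in the fish.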